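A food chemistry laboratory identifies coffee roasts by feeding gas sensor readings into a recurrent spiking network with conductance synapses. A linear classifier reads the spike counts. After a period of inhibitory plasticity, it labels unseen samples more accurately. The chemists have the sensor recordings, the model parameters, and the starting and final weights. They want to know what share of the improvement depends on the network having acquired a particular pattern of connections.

Begin with what one spike delivers. Near rest, its charge is approximately peak conductance times decay time times driving force. The ratio of inhibitory to excitatory charge is therefore

g = (G_I × τ_I × |V_rest − V_I|)/(G_E × τ_E × |V_rest − V_E|),

where G is mean peak conductance including weights, τ is decay time, and V_I and V_E are reversal potentials.

Plasticity changes two things together. It moves g, which can improve decoding by keeping firing asynchronous and irregular, and it allocates inhibition according to each neuron's drive. Shuffling retains the resulting unequal weights but misallocates them, which can destabilize activity. The loss after shuffling thus mixes any benefit of structure with newly inflicted damage.

To isolate balance, we need the final g without the learned weight values. It follows that we should draw weights from the initial distribution. Because g is proportional to G_I, multiplying inhibitory weights by g_trained/g_initial produces the match. Keep the sensor inputs identical and disable plasticity. If excitation also moved substantially, consider matching each connection type's mean.

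Equal g does not guarantee equal dynamics, so compare rates, interval variability, correlations and leading principal component variance during stimulation. Asynchronous irregular firing roughly means rates under 20 Hz, coefficients of variation of 0.8–1.5 and mean correlations under 0.05. If the control's regime differs from the trained one, sweep g and select it by these statistics. Separately, shuffle trained weights within connection types and inspect the same measures.

Now fit fresh classifiers to all four frozen networks and score held-out samples. The total gain splits into (matched − initial) plus (trained − matched), so the share unexplained by balance is

F = (trained − matched)/(trained − initial).

Estimate its interval across seeds. A value near zero means balance suffices, however badly the shuffle performs, and shuffled accuracy below the initial level itself suggests damage. A clearly positive F with comparable dynamics supports learned structure. Evidence on how widely balance suffices is thin, so repeat with more similar roasts.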